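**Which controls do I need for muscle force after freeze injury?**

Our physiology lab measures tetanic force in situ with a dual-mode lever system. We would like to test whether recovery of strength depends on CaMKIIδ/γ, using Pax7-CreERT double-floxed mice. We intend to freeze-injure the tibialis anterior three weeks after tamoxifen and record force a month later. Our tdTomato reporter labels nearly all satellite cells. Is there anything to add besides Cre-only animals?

**Best answer:** Add an earlier round of injury for all animals. Your reporter shows recombination, but dormant satellite cells can hold CaMKII protein for three months or longer, so strength might recover on leftover kinase.

Use cardiotoxin first to drive the divisions that should dilute it. After eight weeks of healing, verify its absence by immunoblotting myoblasts from the injured muscles of parallel mice. Only then freeze-injure the same muscle and follow force recovery.

Pilot this adaptation. The persistence evidence is thin, and a blot of freshly sorted cells after tamoxifen will test it in your line.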